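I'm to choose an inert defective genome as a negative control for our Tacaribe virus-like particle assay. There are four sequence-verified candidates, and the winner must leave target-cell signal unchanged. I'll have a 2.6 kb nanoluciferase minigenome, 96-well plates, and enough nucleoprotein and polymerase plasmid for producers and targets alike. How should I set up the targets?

A cloning error could make a candidate look inert, but these are sequence-verified.

What bothers me is that a candidate wins by changing nothing. Any assay with capacity to spare awards that result too easily, because output holds steady while activity falls. Cells stripped of most of the receptor US28 still signal strongly, probably because a little nearly saturates the pathway.

Extra nucleoprotein and polymerase would be my spare capacity. In this system they brighten targets but largely erase visible interference, even with less minigenome packaged, probably by easing competition. I could adopt an inhibitor as our negative control.

So the targets get no plasmids. I'll transfer supernatant at 72 hours and read 72 hours later. Before accepting any candidate, I'll confirm that signal without a defective genome clearly exceeds background from producers lacking polymerase, and falls when I dilute the supernatant.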